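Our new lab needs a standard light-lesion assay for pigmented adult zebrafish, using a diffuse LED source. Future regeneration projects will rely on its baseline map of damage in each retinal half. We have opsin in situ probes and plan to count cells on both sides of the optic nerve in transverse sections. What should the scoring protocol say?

Such counts come from windows around a ventrally placed landmark. After intense, diffuse, UV-containing light, they show only dorsal rod loss, although the central rod lesion is predominantly in the ventral half. That reversal isn't established for your lamp, so score identical pilot borders from both nerve and arc midpoint to see whether the worse side switches.

For your baseline, trace margin to margin and halve the length. Outline each subtype's lesion, requiring at least 50% rhodopsin signal reduction for rods. Adopt extent from the midpoint, as a percentage of the half arc, as your standard.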